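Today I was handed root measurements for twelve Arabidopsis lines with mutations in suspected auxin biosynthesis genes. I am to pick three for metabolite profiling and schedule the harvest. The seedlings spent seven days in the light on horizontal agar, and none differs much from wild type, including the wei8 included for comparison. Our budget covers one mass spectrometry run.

Most people would pick the three shortest lines, but I might just be ranking noise, because these conditions mask even wei8. I'll regrow everything on vertical plates, with three days of darkness before four of uninterrupted light, which should give wei8 disoriented roots and deteriorating meristems. That expectation rests on limited evidence, so I'll check it against wild type first and adjust the conditions if necessary. Then I'll choose lines by growth direction and tip damage, and harvest the profiling material under whichever regime exposed their defects.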